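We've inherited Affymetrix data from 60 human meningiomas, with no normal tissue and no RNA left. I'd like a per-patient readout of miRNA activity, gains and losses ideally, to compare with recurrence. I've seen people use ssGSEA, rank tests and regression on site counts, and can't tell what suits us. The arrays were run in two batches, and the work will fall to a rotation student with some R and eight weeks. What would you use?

I'd use regression on site counts, fitted separately for each tumour. It gives a signed score per miRNA family and lets you adjust for 3' UTR length and composition, which readily confound ssGSEA and simple rank tests.

- Normalise all arrays together with RMA, drop unexpressed genes, and tabulate batch against recurrence. If they largely coincide, no correction will separate them.
- Centre each gene within batch, provided the case mix is similar. Gains and losses will then be relative to the average meningioma. You need this step to read losses: targets sitting above other genes on one array don't show that a miRNA is scarce, whereas a rise in the same targets relative to other tumours can reflect lost repression.
- Regress each tumour's centred values on TargetScan site counts, one conserved family at a time, including log UTR length, GC content and mean expression. Flip the sign of the t statistic so that higher means more repression.
- Test scores against time to recurrence in Cox models, with FDR correction across families. Adjust for grade, extent of resection and batch as far as events allow, at roughly ten per variable.

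Allow two weeks for preprocessing, three for scoring and three for outcomes and writing up. Have the student first recover the right miRNA from a public transfection dataset, which catches sign and annotation errors.

Sylamer makes a good rank-based check on the best hits. With no RNA left, treat these as candidates and seek replication in a public meningioma cohort.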